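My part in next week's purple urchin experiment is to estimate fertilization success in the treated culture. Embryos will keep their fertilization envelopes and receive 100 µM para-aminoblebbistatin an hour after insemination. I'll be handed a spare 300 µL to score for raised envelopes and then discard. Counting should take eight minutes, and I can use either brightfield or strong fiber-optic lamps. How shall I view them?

One might fear that the drug will hinder fertilization, but it arrives an hour too late for that.

I do notice that I'll be shining light on living, chemically arrested cells, and observation can disturb such an arrest. With this inhibitor, 5–7 minutes of intense white light can bring on furrowing, probably through loss of drug activity. My sample might well escape its block.

To mislead me, though, that escape would have to change what I'm scoring. Envelopes rise within minutes of fertilization, and an embryo that cleaves inside one still counts as one fertilized egg. Nothing I illuminate returns to the experiment.

I'll choose the light that makes envelopes clearest, as bright as I like, score 200 eggs or embryos, and report the fraction with a raised envelope.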